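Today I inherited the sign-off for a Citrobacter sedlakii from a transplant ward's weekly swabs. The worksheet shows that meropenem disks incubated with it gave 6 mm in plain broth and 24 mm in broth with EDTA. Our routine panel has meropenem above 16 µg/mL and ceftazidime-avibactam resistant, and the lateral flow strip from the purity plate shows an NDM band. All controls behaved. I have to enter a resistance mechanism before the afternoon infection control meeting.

These zones arise because bacteria break down the drug in a soaking disk, and an indicator lawn then reveals how much is left. EDTA removes the zinc that metallo-β-lactamases need, so a gain of at least 5 mm normally identifies that class.

The species makes me pause briefly. Its own serine enzyme, SED-1, may exhaust a disk when cells are this crowded, and EDTA may mimic enzyme inhibition by suppressing a susceptible organism. That thinly documented possibility would matter if I had only the zones, or low MICs with no carbapenemase detected. I would then want a relebactam test or a genome.

But I have NDM detected in a pure culture that is resistant at routine density. Ceftazidime-avibactam resistance fits too. This species can acquire real metallo-β-lactamases, and this isolate has done so. Dilution series and extra inhibitors would not alter my decision.

I will read the 18 mm gain as usual, enter "NDM metallo-β-lactamase producer," and tell the meeting that precautions should continue.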